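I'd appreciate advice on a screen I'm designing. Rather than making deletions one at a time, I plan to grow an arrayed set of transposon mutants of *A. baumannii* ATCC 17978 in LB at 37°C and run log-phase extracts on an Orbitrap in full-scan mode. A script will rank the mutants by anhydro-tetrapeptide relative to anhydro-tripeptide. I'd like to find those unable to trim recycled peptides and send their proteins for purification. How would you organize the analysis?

Keep your ranking for finding hits, but add a second filter before purifying anything. An insertion that knocks out the transpeptidase LdtAb can rank as high as one that knocks out the carboxypeptidase ElsL, since it too raises the tetrapeptide fragment and lowers the tripeptide. Its wall contains no tripeptide stems, and I suspect the fragments simply carry that composition with them. Better mass accuracy will not help, because the accumulating molecule is the same.

1. Make sure your extraction, chromatography and scan range cover the UDP-linked precursors. Have the script report UDP-MurNAc-pentapeptide for every sample, and rerun any in which neither precursor appears.

2. Extract the UDP-MurNAc-tetrapeptide signal from the same files. This matters more than anything else in the plan. You will see a strong signal, with reduced pentapeptide, when ElsL is out. You will not detect it in the parent or when LdtAb alone is out.

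3. Divide the hits into those with and without that precursor, and confirm that each phenotype follows the disrupted gene by complementing it.

4. For hits without it, grow overnight cultures, isolate sacculi and run muramidase digests beside the parent's. LdtAb loss eliminates both 3-3 cross-links and tripeptide stems. ElsL loss pushes both up while total cross-linking goes down. Then label cells with a fluorescent D-amino acid, since dark side walls mark the transpeptidase defect.

5. For hits with it, remove the AmpG permease and compare against a strain lacking only AmpG. Once fragments cannot enter, ElsL loss stops affecting anhydro-tetrapeptide, both inside the cells and in the medium. Treat this as supporting evidence, because I can't tell you whether a transpeptidase mutant would keep its shift under that block.

Send the precursor-positive, import-dependent hits for purification and carboxypeptidase assays. Hold back the precursor-negative ones until their walls show which reaction to pursue.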